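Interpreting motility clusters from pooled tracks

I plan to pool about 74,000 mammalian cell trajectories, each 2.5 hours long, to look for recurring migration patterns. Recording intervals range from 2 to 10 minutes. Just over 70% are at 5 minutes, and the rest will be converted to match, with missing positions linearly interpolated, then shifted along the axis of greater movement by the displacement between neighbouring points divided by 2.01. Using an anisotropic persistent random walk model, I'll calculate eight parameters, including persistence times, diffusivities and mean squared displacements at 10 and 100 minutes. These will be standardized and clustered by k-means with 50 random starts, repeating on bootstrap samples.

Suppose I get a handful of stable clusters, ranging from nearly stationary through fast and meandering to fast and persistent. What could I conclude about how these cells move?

Let's start with what the conversion does to a track. If we record every 10 minutes, each inserted midpoint gets shifted by roughly half a step. That adds artificial short-range structure, which could alter fitted persistence times and the 10-minute displacement, especially for borderline cells.

Could it create our whole pattern? The shift scales with the cell's own movement, so a stationary cell stays nearly stationary. It also doesn't accumulate, because the track remains anchored to observed positions, leaving the 100-minute displacement largely intact. And over 70% of tracks, roughly 52,000, are never converted. To explain the clusters, processing would have to manufacture large differences in both speed and long-range travel, which is unlikely. We can confirm this cheaply by clustering the native 5-minute tracks alone.

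Next, we should ask what stability means. With this many tracks, k-means will cut even a smooth continuum in reproducible places. Each track also has only about 30 steps, so individual persistence estimates are noisy. That blurs neighbouring groups, but it won't plausibly turn nearly stationary cells into fast travellers.

So we can conclude that these cells show recurring, substantially different movement patterns over 2.5 hours, differing in both how much they move and how well they hold direction. Fast cells can either meander or travel persistently, so speed alone doesn't describe them. We can use the clusters as descriptive classes and compare their frequencies between conditions, without claiming that they are discrete biological states or permanent cell identities.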